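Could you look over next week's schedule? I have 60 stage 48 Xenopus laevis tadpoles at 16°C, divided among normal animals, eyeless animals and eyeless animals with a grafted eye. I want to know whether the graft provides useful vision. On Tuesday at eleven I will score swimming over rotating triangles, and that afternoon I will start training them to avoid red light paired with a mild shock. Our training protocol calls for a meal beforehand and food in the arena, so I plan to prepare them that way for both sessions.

Keep that feeding plan for training only. For the triangles, the animals should have gone about a day without food. Satiated tadpoles often stop swimming, so a working graft could be recorded as a failure simply because its owner never moved.

On Monday at eleven, end the meal and transfer all three groups to clean medium. Give nothing further, even on Tuesday morning.

On Tuesday at eleven, test in food-free dishes. Record clockwise, counterclockwise or other after 15 minutes, reverse the triangles, and record again 15 minutes later. Average the two following fractions, then feed immediately. If the normal group does poorly, count stationary animals and look for stray food before interpreting the grafts.

Move training to Thursday, after regular meals. That recovery gap is sensible but untested. Feed just before the session and leave food in every arena, because hungry tadpoles learn poorly.

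Both feeding rules reflect experience rather than controlled comparison, so try the fast on spare siblings this week and check that they stay active and healthy.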